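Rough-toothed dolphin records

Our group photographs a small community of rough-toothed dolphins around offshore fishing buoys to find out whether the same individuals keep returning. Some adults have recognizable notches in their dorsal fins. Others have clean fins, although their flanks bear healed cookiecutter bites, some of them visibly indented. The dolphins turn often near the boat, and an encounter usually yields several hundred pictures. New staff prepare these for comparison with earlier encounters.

1. **Save every picture in which fin or skin detail can be read.** Do this even if the dolphin is far off, turning, or shown without its fin, and include clear pictures of unmarked animals. Insisting on a square side view makes sense for notches. An indented scar, however, may show best from ahead or behind, probably because its wall is shaded. Losing that picture can turn a returning dolphin into an apparent newcomer.

2. **Organize by surfacing, then by dolphin.** Choose the best picture of each body area from each side at every available angle. Angled and side views hold different information, so neither replaces the other.

3. **Grade scar pictures on focus plus contrast alone.** Excellent, moderate, and poor focus earn 1, 4, and 9. Ideal, reasonable, and poor contrast earn 1, 3, and 9. Read 2–4 as excellent, 5–7 as good, 10 as fair, and 12 upward as poor. A revealing angle then costs nothing.

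4. **Put the fin grade in another column.** To that sum, add 1 for perpendicular, 2 for slightly angled, or 9 for oblique, then 1 for a complete fin or 8 for an obstructed one. Here 4–6 is excellent, 7–9 good, 10–11 fair, and 12 upward poor. Every oblique picture fails this scale, so it must never decide which scar pictures survive.

5. **Tabulate and verify.** Enter view, mark type, position, and scar count so candidates can be searched. Two examiners must accept each match, with at least one conspicuous feature and multiple body marks for clean-finned animals, because single bites look alike.

6. **Test the approach on these dolphins.** Its support is qualitative and comes from whales. Follow known scars through surfacings to find angle and distance limits, and count the matches gained by adding oblique pictures to a subset. Check scar persistence on notched adults, and compare genotypes where available.

7. **Select separately for capture-recapture.** Apply fixed quality criteria regardless of markings, so heavily scarred dolphins are not favored.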